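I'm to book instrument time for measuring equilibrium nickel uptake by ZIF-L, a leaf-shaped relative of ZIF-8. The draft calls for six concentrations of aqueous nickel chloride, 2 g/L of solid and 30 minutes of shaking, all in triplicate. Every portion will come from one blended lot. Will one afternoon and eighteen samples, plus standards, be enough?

Batch variation needn't swell the count, since there's only one lot. The timetable does, however, assume that a possibly reactive solid has finished its business in half an hour. A sorbent that restructures in the liquid can lose binding sites it has already filled, so its uptake may go down with time.

If ZIF-L does that with nickel, my eighteen samples could give a tidy isotherm that sits too high. ZIF-8 can end up 20–25% below its half-hour copper uptake, probably through weak binding and collapse. Laboratories disagree even about that, and I can't carry the number over to another solid and metal.

So I'll book a pilot first. At the lowest and highest concentrations, I'll sample in triplicate at 10, 20, 30, 60, 90 and 120 minutes, then 6 and 24 hours. That makes 48 samples over two days, plus diffraction before and after. I'll look for nickel returning to solution, and schedule the isotherm only once several late points agree, using a contact time from that plateau.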